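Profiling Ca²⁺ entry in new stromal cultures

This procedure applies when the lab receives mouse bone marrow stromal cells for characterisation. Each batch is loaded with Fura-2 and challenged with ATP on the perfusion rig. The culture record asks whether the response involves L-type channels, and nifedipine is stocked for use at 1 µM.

1. Give 50 mM KCl, replacing equimolar NaCl, then ATP. Stop if only ATP works, because L-type involvement is then unlikely.
2. Image fresh cells for two minutes before nifedipine and throughout its five-to-ten-minute application, with vehicle controls. Limited evidence suggests it can elevate Ca²⁺ in non-excitable cells, which unrecorded preincubation hides.
3. If Ca²⁺ rises, even briefly, test an unrelated blocker likewise, since shifted baselines and depleted stores imitate inhibition.
4. Enter "yes" only when a blocker that is inactive alone reduces both responses, as this links ATP to voltage-gated entry.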